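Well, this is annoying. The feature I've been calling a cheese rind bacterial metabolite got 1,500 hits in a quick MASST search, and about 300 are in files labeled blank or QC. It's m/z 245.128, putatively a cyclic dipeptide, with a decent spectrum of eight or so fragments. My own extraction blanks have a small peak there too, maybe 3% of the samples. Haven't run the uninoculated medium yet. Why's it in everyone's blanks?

Probably because it forms without any bacteria. That mass fits protonated cyclo(Phe-Pro), and proline diketopiperazines form readily when proteins or peptides are heated. They're common in peptone, tryptone, yeast extract and foods, including cheese. Many public "blanks" are medium controls, and QCs are often pooled samples, where you'd expect it. Carryover could explain much of the rest. Split those 300 hits by blank type and dataset, since a few studies may supply most of them. If you plan to quote the counts, first recompute each hit's cosine against its raw spectrum, since fast MASST scores simplified spectra and may overcount.

Your extraction blank, at 3% of the sample signal, makes lab background a minor contributor. A solvent injection before and after a strong sample will show whether that trace is carryover.

The uninoculated medium is the deciding experiment. Run at least three replicates from the same lot and autoclave cycle, incubated and extracted alongside cultures, ideally at time zero and harvest. Similar levels point to the medium. A clear rise over the incubated control supports bacterial formation, which is plausible because many bacteria make it. If the background is too high, use a defined, filter-sterilized medium, or feed labeled phenylalanine and look for incorporation, which also separates synthesis from release out of medium peptides.

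Buy a standard to check retention time, since the diastereomers fragment much alike, and call it a putative cyclic dipeptide of unresolved origin for now.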